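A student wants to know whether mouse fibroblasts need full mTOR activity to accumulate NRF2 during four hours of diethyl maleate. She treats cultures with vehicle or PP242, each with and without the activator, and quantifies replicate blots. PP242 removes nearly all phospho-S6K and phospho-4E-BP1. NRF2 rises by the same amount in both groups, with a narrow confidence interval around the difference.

A drug's effect combines its actions on intended and unintended targets. A block by PP242 would therefore need reproducing with Torin1, because in HEK293T cells it can occur when other mTOR inhibition does nothing, probably off-target. Reports vary between labs, so check any such block locally.

Here there is no block to attribute. Calculate induction as normalized NRF2 with activator minus that without, and compare groups as usual. Since mTOR signalling fell while induction held, she can conclude that this short response does not require full mTOR activity.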